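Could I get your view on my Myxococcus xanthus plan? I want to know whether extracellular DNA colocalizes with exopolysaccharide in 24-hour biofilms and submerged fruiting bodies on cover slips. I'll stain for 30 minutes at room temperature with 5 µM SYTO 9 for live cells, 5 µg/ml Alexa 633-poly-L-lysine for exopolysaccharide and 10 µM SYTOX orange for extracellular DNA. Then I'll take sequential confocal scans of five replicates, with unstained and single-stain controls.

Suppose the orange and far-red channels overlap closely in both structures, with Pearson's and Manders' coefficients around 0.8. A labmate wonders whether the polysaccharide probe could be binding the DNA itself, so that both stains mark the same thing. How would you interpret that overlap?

I'd start with what makes each probe stick. SYTOX orange binds nucleic acid wherever it can reach it. Poly-L-lysine, though, has no specific recognition of sugars. It is a long chain of positive charges that binds polyanions, and DNA, with a phosphate on every nucleotide, is an excellent partner. That is why polylysine is used to condense DNA for transfection.

Could that binding be too slight to matter here? It would have to be weak compared with binding to the polysaccharide, and I see no reason to expect that. The extracellular DNA is exposed, the probe has 30 minutes to find it, and ordinary buffer salt won't prevent the interaction. Acidic polysaccharide and cell surfaces may also take up the probe, but DNA-rich regions should turn far-red whether or not they contain polysaccharide. That pushes both Pearson's and Manders' coefficients upward, toward exactly the result you have in mind.

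Your controls don't separate these possibilities. Sequential scanning and single stains address bleed-through, and unstained samples address autofluorescence, but here both dyes could really be in the same place. Five replicates would just reproduce the same artifact.

I'd replace the polylysine with a carbohydrate-binding probe, such as Alexa 633 wheat germ agglutinin, and check that it gives little signal on a spot of purified DNA or on an exopolysaccharide-deficient mutant. Then I'd treat parallel samples with DNase I. The diffuse orange signal should fall while the lectin signal largely persists, allowing for some loosening of the matrix. I'd also mask the bright, cell-shaped SYTOX signal from dead cells before calculating overlap.

So your labmate is right. The two polymers may well be associated, but a coefficient of 0.8 with poly-L-lysine can't establish it, and you need to repeat the staining with a polysaccharide-selective probe.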